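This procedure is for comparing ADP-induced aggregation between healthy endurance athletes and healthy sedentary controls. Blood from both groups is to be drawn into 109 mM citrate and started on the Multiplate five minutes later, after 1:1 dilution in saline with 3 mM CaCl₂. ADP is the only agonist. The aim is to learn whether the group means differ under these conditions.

1. Confirm the agonist. Plain saline outperforms calcium diluent in five-minute citrated blood when the agonist is TRAP. ADP shows no such reversal, and the two diluents read similarly, so switching gains nothing.

2. Time both groups identically. The early ADP response with calcium is about a third below its 30-minute value, so compare it only with these matched controls.

3. Proceed with 154 mM NaCl containing 3 mM CaCl₂ at five minutes, and compare the groups as planned.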